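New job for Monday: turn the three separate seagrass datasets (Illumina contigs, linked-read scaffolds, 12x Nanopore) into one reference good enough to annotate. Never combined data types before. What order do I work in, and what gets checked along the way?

Use the linked-read scaffolds as your backbone, since 12x Nanopore is thin for assembling alone, but check their export style. Supernova's megabubbles includes both haplotypes and can introduce false duplicates even as a scaffolding guide, so use one pseudohap2 haplotype, ideally from one plant. Keep the Illumina contigs for cross-checking, and get all the raw reads.

First estimate genome size and ploidy from one plant's reads with GenomeScope and Smudgeplot. Remove contaminants with BlobToolKit, set organelles aside, and run purge_dups if duplicated BUSCOs, half-depth regions and excess length indicate leftover haplotypes. Break misjoins with Tigmint, scaffold with ntLink using the Nanopore reads, fill gaps with TGS-GapCloser, then polish once or twice with Pilon using Illumina reads. If the datasets came from different plants, polish with just one plant's reads.

For each input and step, check size, N50, BUSCO (embryophyta) and Merqury, undoing anything that loses genes or inflates duplication. Aim for roughly 90% completeness, or close to published seagrasses, and QV above 30. Finally, soft-mask repeats and find RNA-seq for annotation.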